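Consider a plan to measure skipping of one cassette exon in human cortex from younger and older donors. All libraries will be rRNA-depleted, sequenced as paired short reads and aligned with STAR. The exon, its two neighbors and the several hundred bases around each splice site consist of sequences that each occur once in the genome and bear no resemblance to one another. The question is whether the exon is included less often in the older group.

Junction counts from this kind of library can mislead when a supposed intron runs between nearby similar repeats. STAR and HISAT2 report false introns at such places, sometimes with canonical motifs and support from many samples. Transcriptome-wide work in cortex therefore calls for EASTR, which screens junctions by flanking similarity and genomic copy number. In the present case, the splice sites lie in unique sequences that do not resemble each other. All three junctions would pass that screen, and the exon can be measured in the ordinary way.

Begin by aligning every library with the same reference and settings. From STAR's junction table, take the uniquely mapped read counts for the two junctions that include the exon and the one that skips it.

Next, make the usual quality checks. Confirm that the splice motifs are as expected, that the supporting reads have adequate overhangs, and that they start at a range of positions. Set a minimum total count in advance, since a proportion based on a handful of reads is imprecise.

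Then calculate the percentage spliced in, or PSI, for each donor. If A and B are the two inclusion counts and S is the skipping count, let I = (A + B)/2, so that PSI = 100 × I/(I + S). The averaging is needed because an included exon offers two junctions for reads to cross, whereas a skipped exon offers one. For illustration, inclusion counts of 70 and 50 with a skipping count of 20 would give a PSI of 75%.

Finally, compare the age groups with donors as the replicates, allowing for RNA quality, sex and batch. Report the difference in PSI with its confidence interval. If the interval for older minus younger lies below zero, conclude that inclusion is lower in the older group. If it spans zero, report that no age difference was detected.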